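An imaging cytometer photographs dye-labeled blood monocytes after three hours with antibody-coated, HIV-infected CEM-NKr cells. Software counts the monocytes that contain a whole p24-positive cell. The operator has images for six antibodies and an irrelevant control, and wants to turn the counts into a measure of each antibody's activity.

A quick reading could label active antibodies inactive. Each counted event requires contact, recognition and enclosure, so roughly:

Signal ∝ contacts × P(recognition given contact) × P(enclosure given recognition).

CEM-NKr cells are bigger than monocytes, which probably drives the last factor toward zero, however good the antibody. Restore it by repeating with smaller targets, activated primary CD4+ T cells, of which only 10–40% need be infected. Then subtract the irrelevant control's percentage of positive monocytes. Laboratories report mixed results, so image both targets side by side before accepting a negative.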